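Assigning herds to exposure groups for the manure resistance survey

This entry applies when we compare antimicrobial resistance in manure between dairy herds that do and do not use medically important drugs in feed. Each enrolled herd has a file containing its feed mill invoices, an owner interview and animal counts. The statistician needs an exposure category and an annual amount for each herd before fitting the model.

1. Treat every "unexposed" label as provisional, even when invoice and interview agree. Premix sold by a veterinarian bypasses the mill, and owners may not recall it as medicated feed. Perhaps half the exposed herds could land among the controls, which can blur a real association. That fraction is poorly established, so check each herd and apply no correction factor.

2. Collect prescriptions and sales from every practice serving the herd. Include handwritten prescriptions and earlier ones still valid, which a routine export can omit. This step matters most.

3. Ask owners about outbreaks and about clinic products added to feed or milk, because general questions may not prompt them.

4. Pair each prescription with a mill delivery, a veterinary sale or no purchase. Search clinic sales before marking it unfilled, or the hidden users will return to the control group.

5. Trace deliveries back to prescriptions, since a few may have none. Classify a herd as exposed on any purchase or reported use, and list unfilled prescriptions separately. Note that purchase does not prove administration.

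6. Compute grams as feed (kg) × concentration (mg/kg) ÷ 1000. Estimate unstated feed as animals × treatment days × daily intake. Daily defaults are 2% of body weight for total dry matter, 2 kg for calf feed, and 15 g of milk replacer powder per kilogram of body weight. Prorate to the survey period and divide by cow-years so that herds are comparable.

7. Confirm that the duration is not just the validity period, and whether head counts mean animals present or raised annually. Either confusion distorts the amount. Ask owners for missing figures.

8. Compare sources using Lin's concordance coefficient and Bland–Altman plots, with medically important drugs analyzed alone, because ionophores dominate totals.

9. If clinic records are unavailable, tell the statistician that the exposed count is a minimum and identify the unverified controls.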